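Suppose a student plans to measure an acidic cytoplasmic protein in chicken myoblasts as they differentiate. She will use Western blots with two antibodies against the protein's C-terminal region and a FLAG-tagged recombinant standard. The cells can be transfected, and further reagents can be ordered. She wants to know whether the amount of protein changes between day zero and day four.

A protein's own band weakens when that protein is depleted, whichever part of it an antibody recognizes.

Question 1. Why can't she simply choose a strong band that both antibodies detect near the standard?

Both antibodies may bind something else, and a tag can shift the standard. For mammalian Bcnt/Cfdp1, such a shared band, around 50 kDa, is probably off-target. It remains to be seen whether other proteins pose the same problem, so she must test hers.

Question 2. What experiment should come first?

She should knock down the target, confirm the loss of RNA, and blot equal amounts of control and knockdown lysate. She needs to add an antibody against an unrelated region, such as the N terminus, and to verify even loading by total protein staining. Each band, faint or strong, is judged separately.

Question 3. What if the strong band stays unchanged while a faint one weakens with all three antibodies?

The strong band is then unlikely to be her protein, despite its convincing position. She should use the faint band to compare day zero with day four.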